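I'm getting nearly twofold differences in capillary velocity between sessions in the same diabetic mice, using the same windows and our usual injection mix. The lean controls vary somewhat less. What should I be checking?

Check the animals' physiological state first, especially anaesthetic depth and temperature. Both move capillary velocity substantially, and variation in the lean mice too suggests a shared cause. Hold isoflurane at a fixed 1 to 1.5% if you use it, keep the core at 37°C, warm the immersion water, and wait 20 minutes before measuring. Log breathing, since obese mice hypoventilate easily. If they're awake, exclude periods of movement.

Next come glucose and hydration, which could explain the extra spread in diabetics. Image at the same time of day, standardise any fast, and record glucose and weight each session. Take the glucose before induction, because isoflurane raises it.

Then check what's in the usual mix. Keep dextran dose and volume constant, and leave out any anti-Ly6G or Gr-1, which can release capillary plugs and deplete neutrophils between sessions.

Sampling matters too, because single capillaries can vary twofold on their own. Revisit the same 20 or more segments for 30 to 60 seconds each, with scans fast enough for the quickest cells.

To separate these, measure the same vessels twice in one session and again two days later, including arteriole diameters. If everything shifts together, suspect physiology or the mix. If vessels change independently, sample more. Should the spread persist, move to habituated awake imaging or average three sessions per mouse.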